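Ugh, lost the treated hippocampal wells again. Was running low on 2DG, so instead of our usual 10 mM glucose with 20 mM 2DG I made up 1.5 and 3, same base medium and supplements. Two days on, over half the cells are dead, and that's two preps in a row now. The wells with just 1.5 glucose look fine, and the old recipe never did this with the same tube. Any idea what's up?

Scaling down both sugars is very likely what killed them. At the same ratio, lower glucose can make a two-day exposure more toxic to cultured neurons, even with less 2DG. Without 2DG they can get by on 1.5 mM, so your healthy controls don't show that it's enough with the inhibitor present.

The mechanism isn't settled, but they probably run short of usable glucose. Transporters have millimolar Km values, so uptake falls at 1.5 mM even at a fixed ratio. You also cut the reserve almost sevenfold, so consumption can shift the ratio steeply in favour of 2DG.

The less likely cause is a dilution slip, especially if both preps got the same batch of medium. Recheck the arithmetic: 3 mM 2DG is 0.49 mg/mL, or 3 µL of 1 M stock per mL. The tube itself is an unlikely culprit, given that it worked before.

For the next round, here is what I'd do:

1. Go back to 10 mM glucose and 20 mM 2DG, and save material with fewer or smaller wells. A 500 µL well takes only 1.6 mg. This is the only option that stays comparable with your earlier data.

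2. If you can spare wells, compare freshly made 1.5/3 left alone, 1.5/3 with glucose topped up daily, and 10 mM glucose with 3 mM 2DG, alongside glucose-matched controls with mannitol replacing 2DG. Rescue by top-ups points to depletion. Survival only at 10 mM means that 1.5 is too low with 2DG present. If the fresh 1.5/3 is fine, blame the earlier batch.

3. Measure glucose in the spent medium at 24 and 48 hours to size the top-ups. Use an assay that you've checked against 2DG alone, because glucose oxidase strips and kits can read it as glucose.

If you have to stay at 1.5 mM glucose, titrate 2DG from about 0.25 to 1.5 mM or shorten the exposure to 24 hours. That's a new treatment, so recheck survival (propidium iodide and Hoechst), glycolytic inhibition and your readout. Add top-ups from a concentrated stock, as full medium changes can themselves kill mature neurons. And order more 2DG today.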